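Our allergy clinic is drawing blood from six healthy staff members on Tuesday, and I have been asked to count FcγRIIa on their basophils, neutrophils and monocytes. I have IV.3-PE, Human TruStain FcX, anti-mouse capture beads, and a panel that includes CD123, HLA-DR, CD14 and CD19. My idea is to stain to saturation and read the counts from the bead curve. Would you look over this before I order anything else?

Order unlabeled 2B6 in its aglycosylated N297Q form, enough for every measurement tube. At saturation IV.3 picks up FcγRIIb as well. Your neutrophils and monocytes should barely be affected, but basophils have so much FcγRIIb that binding a tenth of it would roughly double their count. Using less IV.3 would just miss FcγRIIa.

Hold the washed cells on ice in azide buffer and add your TruStain, which should preserve detection but will not prevent the cross-reaction. Incubate with 10 µg/mL 2B6 for about 15 minutes. Then, without washing, add IV.3 and your panel for about 20 minutes, and wash cold.

Stain the beads that day at the same IV.3 concentration, chosen to saturate both cells and beads. Fit a log-log curve of capacity against fluorescence, convert your signals, subtract the converted fluorescence-minus-one value, and report antibody-binding sites per cell.

Reports from other labs conflict, so also try tubes omitting each blocker. With 2B6, CD19 cells should drop near background while monocytes stay put. If they remain positive, use more 2B6.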